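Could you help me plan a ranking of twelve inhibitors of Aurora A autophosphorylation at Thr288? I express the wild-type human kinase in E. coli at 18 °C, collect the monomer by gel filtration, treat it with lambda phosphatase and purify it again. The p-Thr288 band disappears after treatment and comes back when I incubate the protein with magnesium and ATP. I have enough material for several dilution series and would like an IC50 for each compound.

Your present preparation is suitable. Stripped enzyme fails when a site can be phosphorylated only during folding, as with Ser97 of DYRK1A. That case calls for expression at about 6 °C together with an activation-loop phosphomimetic, Y319E or Y319D. Your folded, dephosphorylated kinase regains its signal with ATP, so you can run an ordinary inhibition assay on wild type.

1. Aliquot one batch for the whole comparison. Include phosphatase inhibitors in your usual kinase buffer so that any residual lambda phosphatase cannot erode the signal.
2. Run a vehicle time course and select a time at which p-Thr288 is clearly measurable and still rising. A reaction that has reached its plateau makes inhibitors look weaker.
3. Blot a dilution series of the phosphorylated protein to find a loading within the linear range of detection.
4. Prepare about ten threefold dilutions of each compound, keeping DMSO at 1% throughout. Preincubate them with kinase for 30 minutes.
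5. Start the reactions with a fixed ATP concentration, such as 100 µM. Hold enzyme concentration, temperature and time constant, because each can affect the apparent potency.
6. Stop with SDS sample buffer and blot for p-Thr288 and total Aurora A. Put vehicle and no-ATP controls on every gel, and correct for loading.
7. Calculate the remaining activity as (compound signal − no-ATP signal)/(vehicle signal − no-ATP signal). Fit a four-parameter logistic curve, extending the dilution range if either plateau is missing.
8. Repeat on separate days and report each IC50 with its uncertainty and the ATP concentration. Treat compounds as tied when their difference is within the variation between runs.

If you also want to know whether the leaders block substrate phosphorylation, follow up with a peptide assay. You do not need a new construct or a colder culture for either measurement.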